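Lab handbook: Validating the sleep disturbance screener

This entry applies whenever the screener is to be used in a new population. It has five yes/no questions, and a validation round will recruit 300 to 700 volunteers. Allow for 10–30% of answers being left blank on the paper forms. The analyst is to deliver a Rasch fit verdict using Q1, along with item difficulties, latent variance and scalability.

1. Keep blanks coded as missing. Replacing them with rounded Rasch predictions makes Q1 reject a true model about a fifth of the time at 10% missing, and usually at 20–30%, even with purely random gaps. Repeated refitting and rounding does not cure this.
2. Fit every observed answer by marginal maximum likelihood, and compute H pairwise. Latent variance and difficulty spread stay nearly unbiased, although false rejection is about 10% at 20% missing.
3. If a filled table is required, draw "yes" with probability 1/(1 + exp(δ − θ)), where δ is estimated difficulty and θ is estimated disturbance. Drawing brings rejection close to 5%. Impute only for volunteers with three or more answers, retaining the others' observed answers.
4. Cross-check on complete forms, where false rejection is around 5% or lower. Give a pass little weight, because the sample is smaller.
5. Report difficulties and variance from step 2, because draws shrink the variance of the difficulties by one to two thirds. Retain each question unless its misfit persists in step 3 or 4.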